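Dear student,

A lectin blot is meant to tell plant engineers whether they have added fucose to a particular sugar chain. The lectin, a sugar-binding protein, recognises the unmodified chain, so lost binding is scored as product. But chains missing their terminal sugar also escape it, and the yield looks better than it is.

Congo red assays have a related weakness. Dye that vanishes from a centrifuged bacterial culture is supposed to have bound polysaccharide, yet gentamicin in the medium can bring it down too, probably by pairing of opposite charges. In each case, a sum with several sources is entered in the notebook under just one. That brings me to your project.

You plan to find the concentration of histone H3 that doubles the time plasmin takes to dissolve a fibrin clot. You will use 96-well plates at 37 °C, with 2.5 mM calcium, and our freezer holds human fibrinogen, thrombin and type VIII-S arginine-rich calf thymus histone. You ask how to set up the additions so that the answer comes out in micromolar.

Weighing out that histone would give you another such sum. "Arginine-rich" describes amino acid content, and H4 meets the description too, much as two different chains both fail to bind the lectin. Histones that purify together add milligrams as precipitated dye adds apparent binding. You would overstate the H3 present, and might publish a potency that belongs to its companions. Whereas a microbiologist can leave out gentamicin, your extras are already in the bottle, so you need a different reagent.

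Type VIII-S turns out to be largely H4 and H2 variants, with only a little H3. Order recombinant H3, and allow 15.3 mg/L for each micromolar. Keep VIII-S for a separate series at up to 100 mg/L, reported by mass and lot number as mixed core histones. Variation between lots is uncharted, and neither turbidity nor fiber width will reveal what ours contains. Send it for tryptic LC-MS/MS, then immunoblot against purified standards, because the short peptides of H3 can be undercounted.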